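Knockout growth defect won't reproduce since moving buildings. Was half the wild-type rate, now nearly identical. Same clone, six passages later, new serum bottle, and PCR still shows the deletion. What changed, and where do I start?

The serum is my first suspect, especially if the new bottle is a different lot, because its nutrients and growth factors can mask a defect. Close behind is adaptation, since six passages is enough for a faster variant to take over such a slow clone.

Start by thawing early knockout and wild-type vials. After a passage or two, grow them beside the current cultures in both old and new serum, seeding triplicates equally and counting daily for four or five days. If the old lot is gone, ask former neighbours or the supplier.

If the defect follows the serum, reserve a suitable lot, and try dialysed serum to see whether a small molecule is responsible. If only the early knockout is slow in both sera, your culture has adapted or been overgrown, so return to early stocks and limit passaging. Run a PCR specific for the intact allele today, since a deletion band doesn't exclude contaminating wild-type cells.

Also compare absolute doubling times with your old records, because the wild type may have slowed. If so, or if neither thawing nor serum restores the difference, test for mycoplasma and independently check incubator temperature and CO2, plus any change in oxygen setting. Occasionally a gene is needed only above 37 °C, so if the old incubator may have run warm, compare both lines at 37 and 39 °C.

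Should all that fail, make fresh knockout pools with two guides and measure growth promptly to check that the defect belongs to the gene.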